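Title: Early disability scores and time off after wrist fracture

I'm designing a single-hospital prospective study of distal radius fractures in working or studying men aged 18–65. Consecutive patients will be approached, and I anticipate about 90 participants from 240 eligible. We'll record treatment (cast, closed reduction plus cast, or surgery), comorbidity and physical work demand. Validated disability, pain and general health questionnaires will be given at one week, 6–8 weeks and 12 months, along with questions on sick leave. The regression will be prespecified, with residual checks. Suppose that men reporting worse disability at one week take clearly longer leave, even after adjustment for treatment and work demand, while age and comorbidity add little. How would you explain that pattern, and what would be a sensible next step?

Treatment does more than stabilise a fracture. Casts restrict tasks, surgery causes early soreness, and both come with advice about work, so treatment could raise disability scores and lengthen leave together. Adjustment for treatment and work demand addresses most of this. Remaining differences in fracture severity or hand dominance may contribute, but would help explain the score's predictive value without undermining it.

Enrolling 90 of 240 men could skew the age distribution and hence average leave. Creating the association, however, would require participation to depend substantially on both early disability and eventual absence. An age imbalance alone is unlikely to do that, especially when age adds little to the model. Comparing participants with the screening log would show its extent.

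The likeliest explanation is that the one-week score captures pain, functional loss and confidence in using the hand, which broad treatment and job categories miss. Age and comorbidity plausibly add little in a fairly healthy working-age group. Early disability is therefore a useful prognostic marker, although this does not show that lowering it shortens leave. The sensible next step is to validate the model in another hospital's cohort, ideally against recorded sick leave, and then trial early hand therapy or workplace support for high scorers.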